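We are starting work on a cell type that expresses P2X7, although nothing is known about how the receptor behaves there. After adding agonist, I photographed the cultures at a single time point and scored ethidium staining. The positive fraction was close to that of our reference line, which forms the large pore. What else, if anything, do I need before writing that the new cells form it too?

You need a larger dye and a time course. Cells with restricted permeability can reach the same ethidium score as pore-forming cells, and one photograph conceals a late start. Give both cell types ethidium or TO-PRO-3 in separate wells, testing vehicle, agonist, and agonist with a selective antagonist. Film for 20 minutes or more, recording how many cells exceed each dye's vehicle mean plus three standard deviations, and when. The pore is supported if both dyes enter and the antagonist suppresses them. If TO-PRO-3 enters only the reference line, claim only ethidium permeability.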